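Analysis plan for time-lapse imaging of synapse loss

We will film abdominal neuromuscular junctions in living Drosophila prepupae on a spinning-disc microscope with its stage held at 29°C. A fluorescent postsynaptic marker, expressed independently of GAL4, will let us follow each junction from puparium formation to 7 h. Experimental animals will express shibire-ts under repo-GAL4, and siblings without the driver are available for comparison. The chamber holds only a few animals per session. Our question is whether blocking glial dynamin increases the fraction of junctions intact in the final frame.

Reserve chamber positions for driver-only animals from the first session onward. The repo-GAL4 chromosome can keep upwards of half of junctions intact at this endpoint without any shibire, so normal-looking UAS siblings could make a stock defect resemble a glial requirement. Because support for that figure is slim, we will measure the baseline on our own stage. The primary estimate will be the experimental intact fraction minus the larger of the two control fractions, with uncertainty clustered by animal. A high driver baseline will trigger backcrossing or a change of driver before further filming.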